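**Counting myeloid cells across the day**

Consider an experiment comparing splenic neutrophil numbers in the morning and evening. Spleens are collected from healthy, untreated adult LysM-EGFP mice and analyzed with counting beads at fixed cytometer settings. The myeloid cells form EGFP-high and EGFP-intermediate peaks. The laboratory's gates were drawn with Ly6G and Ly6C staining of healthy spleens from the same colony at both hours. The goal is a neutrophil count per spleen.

Reporter brightness can stop identifying cells when their state differs from the one in which the gates were checked. During established splenic Listeria infection, for example, neutrophils and inflammatory monocytes can show largely overlapping EGFP levels. These mice are healthy and untreated, and the gates were set against surface markers in the same tissue at the same hours. The existing gates apply, so count the EGFP-high cells as neutrophils.

Exclude debris, doublets and dead cells, then apply the same EGFP-high gate to every sample. Calculate the number of neutrophils in each tube as follows:

Neutrophils in tube = (EGFP-high events / bead events) × beads added.

Divide this number by the fraction of the spleen suspension placed in the tube. If the tube received one hundredth of the suspension, for instance, multiply by 100 to obtain the count per spleen.

Treat each mouse as one observation. Plot the individual counts for the morning and evening groups, and report the difference between the groups with a confidence interval.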